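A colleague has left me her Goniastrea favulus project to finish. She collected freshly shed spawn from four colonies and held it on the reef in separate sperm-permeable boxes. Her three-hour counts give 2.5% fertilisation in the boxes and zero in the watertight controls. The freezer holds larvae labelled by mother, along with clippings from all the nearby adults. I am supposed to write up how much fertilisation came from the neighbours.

This coral can self, and its own sperm accompanied the eggs, so the neighbours may have contributed nothing. Those zeros cannot settle it. Selfing may begin hours after an early count, although evidence is limited and I would need six-hour counts to check.

The answer is in the freezer. I will genotype larvae and adults, include each mother among the possible fathers, and multiply 2.5% by the share of larvae sired by other colonies. Meanwhile, my draft will say that outcrossing was at most 2.5% and that every embryo could be selfed.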